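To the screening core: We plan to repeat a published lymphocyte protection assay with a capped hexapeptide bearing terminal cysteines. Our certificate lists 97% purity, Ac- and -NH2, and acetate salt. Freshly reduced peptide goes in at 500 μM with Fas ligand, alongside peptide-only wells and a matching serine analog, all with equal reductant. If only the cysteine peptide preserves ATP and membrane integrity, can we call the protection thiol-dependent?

Whenever a reagent is remade from a paper, we ask whether it's really the same molecule, since a published effect needn't survive a change in chemistry. With short peptides ending in cysteines, the protective capped form can become damaging if made with free ends, which suppliers provide by default. That requires an uncapped terminus, however, and your certificate shows an acetyl at one end and an amide at the other. You have the form that you meant to copy.

So yes, that outcome would support thiol-dependent protection in this model. The analog removes the thiols, equal carryover accounts for the reductant, and the two readouts back each other up. Send the peptides you have, and we'll run the plate as designed.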